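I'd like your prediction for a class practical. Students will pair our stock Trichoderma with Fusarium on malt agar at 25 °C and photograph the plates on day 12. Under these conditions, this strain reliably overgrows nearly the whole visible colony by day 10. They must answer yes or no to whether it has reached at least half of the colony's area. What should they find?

They will be judging an invasion from outside, and an outside view misses whatever lies deeper. Trichoderma can run beneath Fusarium along the agar, or vary in density under equal coverage. That can conceal differences between strains, which is why those comparisons call for qPCR on the entire colony.

Such growth may well occur on your plates, but to mislead the class it would have to move the answer across the halfway mark. Unseen mycelium can only add to the area reached, and the visible part already exceeds half by a wide margin. Expect a yes. Have the students outline the colony and its overgrown portion on the photograph, divide the second area by the first, and report the result.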